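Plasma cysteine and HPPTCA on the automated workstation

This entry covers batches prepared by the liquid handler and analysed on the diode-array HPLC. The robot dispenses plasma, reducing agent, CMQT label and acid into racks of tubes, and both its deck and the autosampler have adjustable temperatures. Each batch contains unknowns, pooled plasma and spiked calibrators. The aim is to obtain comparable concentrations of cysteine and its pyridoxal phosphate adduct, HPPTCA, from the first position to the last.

The HPPTCA peak grows for about five hours after acidification at room temperature, then remains stable for at least 48 hours, whereas cysteine changes little. Acid probably opens the adduct's ring so that residual CMQT can label it. Starting the queue immediately therefore makes results depend on injection order.

1. Spike pooled plasma with 1–100 µM HPPTCA and process it alongside the unknowns. Unlabelled stock degrades, so keep it dark at 4 °C for four hours at most.
2. Dispense 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. Allow 15 minutes to reduce disulfides.
3. Deliver 10 µL of 0.1 M CMQT and allow five minutes to label free thiols.
4. Deliver 10 µL of 3 M perchloric acid and cap. **Program a five-hour pause at room temperature, counted from the last tube.** Switch deck cooling off, and omit neutralization and cleanup, because the reaction still needs acid and reagent.
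5. Pellet the protein at 12,000 × g for ten minutes at 4 °C. The stable supernatants can queue uncooled.
6. Run on C18 with 0.1 M trichloroacetic acid (pH 1.7) and 11–40% acetonitrile over eight minutes, monitoring 355 nm. HPPTCA precedes the aminothiols.
7. Calibrate by peak height, subtracting the pool's endogenous signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
8. Before routine use, inject one preparation hourly and the next day, because the timings come from one laboratory and temperature was not optimized. Repeat after changing temperature, acidity or reagent excess, or if centrifuging before the pause.
9. Verify identity, since reported plasma levels still need independent confirmation. Cysteine, cystine and pyridoxal phosphate should individually give no matching peak. Pretreating plasma ultrafiltrate with sodium hydroxide should abolish the peak and increase cysteine.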